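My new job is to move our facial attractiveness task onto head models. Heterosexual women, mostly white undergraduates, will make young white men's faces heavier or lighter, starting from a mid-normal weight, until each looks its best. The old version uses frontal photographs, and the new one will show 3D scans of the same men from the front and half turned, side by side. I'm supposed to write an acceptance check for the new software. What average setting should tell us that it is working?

The usual check would require the new version to reproduce the old mean, and that could fail perfectly good software. Starting at BMI 22, women slim frontal photographs of men like ours by slightly more than a unit. With front and half-profile 3D views they finish about 1.4 units higher, roughly where they began. Recruiting from our usual pool won't protect me, as the difference between student and online raters is only around a tenth of that.

So I need a benchmark that belongs to the new format. For planning, I'll pencil in the photograph mean plus 1.4, provided our starting weight is about 22.

First I'll have one group of women adjust every man in both versions, with the same question and range, assigning block order at random. For each woman I'll subtract her photograph average from her 3D average. The mean of those differences, with its confidence interval, is our offset.

Next I'll repeat the task with the slider's center moved up two units. Settings near the middle may reflect indifference to weight. If the means stay at the same BMI, that supports a preference, and if they travel with the center, I'll investigate indifference or range bias.

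The turned view may contribute to the gap. I'll include a block of front-only 3D faces, comparing it with the two-view block to examine viewpoint and with the photographs to examine image production.

In the analysis I'll test each version against the starting weight separately. A combined average can show slimming to which the scans contribute nothing. If our offset is steady, adding it is the first conversion I'll try for old settings, and if there's no gap I'll leave them alone.

For acceptance, I'll verify that each slider position displays and records the intended weight, and use our 3D pilot mean as the benchmark for later runs. Matching the photograph mean won't be a requirement.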